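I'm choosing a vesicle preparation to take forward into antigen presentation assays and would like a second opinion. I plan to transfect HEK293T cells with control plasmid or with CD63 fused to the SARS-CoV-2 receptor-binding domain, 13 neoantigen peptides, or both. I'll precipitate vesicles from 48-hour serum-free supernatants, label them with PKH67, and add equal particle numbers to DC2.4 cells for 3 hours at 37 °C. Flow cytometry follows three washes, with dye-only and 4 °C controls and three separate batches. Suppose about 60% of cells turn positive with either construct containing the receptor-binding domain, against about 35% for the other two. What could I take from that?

The useful feature of your design is that the increase follows the receptor-binding domain in two separate constructs. A bulky CD63 fusion could change vesicle size, so that equal particle numbers deliver unequal amounts of membrane and dye. However, your neoantigen-only construct is also a substantial CD63 fusion and behaves like the control. The disturbance would have to be specific to the domain and similar with or without the peptides, which is possible but less likely than a difference in interaction with cells. Size distributions from your particle counting should reveal any major shift.

PKH67 also forms aggregates and labels material that precipitates alongside vesicles, and particles stuck to the surface can survive washing. Serum-free collection removes much of the contaminating material, and shared background would not readily create a 25-point gap in just these two groups. Your dye-only and 4 °C controls address aggregates and surface binding. If both are low, and fluorescence per particle is similar across preparations, the difference is best read as uptake.

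You could reasonably conclude that preparations containing the domain are taken up more readily by DC2.4 cells, and that adding the neoantigens does not noticeably weaken this advantage. The figures mean that about 1.7 times as many cells cross your gate, so use median fluorescence to compare the amount acquired. They do not identify the receptor or show that antigen is processed and presented. I would take the combined construct forward, with the neoantigen-only vesicles as the key comparator and the domain-only vesicles as the antigen-negative control. Measure the neoantigen fusion content of the two peptide-bearing preparations so that you can separate better delivery from different loading.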